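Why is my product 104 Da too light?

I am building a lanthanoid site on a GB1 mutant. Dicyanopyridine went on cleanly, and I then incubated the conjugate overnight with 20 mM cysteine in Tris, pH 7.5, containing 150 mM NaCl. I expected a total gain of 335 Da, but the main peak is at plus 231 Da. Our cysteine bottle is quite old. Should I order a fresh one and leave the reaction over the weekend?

Raise the cysteine to 0.5 M and the NaCl to 300 mM. Your peak represents dicyanopyridine (127 Da) plus a single condensation (104 Da), which is where this reaction tends to stop below 100 mM aminothiol. Without salt, dilute cysteine may not manage even that. Rates borrowed from other cyanopyridines, or from aminothiols without a charged carboxylate, are much too optimistic here.

Treat the material again at 50 µM protein in 0.5 M cysteine, 300 mM NaCl, 50 mM Tris-HCl and 10 mM TCEP, all as final concentrations. Adjust the pH to 7.5 and allow 30 minutes at 25 °C. Keep the TCEP, because it prevents cystine from coming out of solution.

Look for plus 335 Da before switching to a low-salt NMR buffer. I would question the old bottle only if conversion stays incomplete with both concentrations confirmed. The salt requirement is not well mapped across proteins, so if your mutant dislikes this mixture, run mass time courses at several salt and cysteine levels.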